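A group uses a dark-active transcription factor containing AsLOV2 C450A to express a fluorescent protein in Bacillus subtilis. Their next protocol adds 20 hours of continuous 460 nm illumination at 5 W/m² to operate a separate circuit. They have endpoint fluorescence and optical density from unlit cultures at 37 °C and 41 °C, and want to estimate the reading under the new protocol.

Start with what the endpoint records. A stable reporter accumulates during growth, so fluorescence per density, F, reflects hours of activity. If a fraction p of the factor is switched off over that period, then approximately

F = (1 − p) × F_dark + p × F_off.

Setting p to zero because C450A cannot form the adduct assumes there is no other route to the lit state. Prolonged illumination can get there anyway, probably through flavin photoreduction. Brief light just before reading barely alters accumulated reporter, whereas light throughout growth can.

The exposure is 5 W/m² × 72,000 s = 360 kJ/m², comparable to an overnight dose sufficient in E. coli. Therefore take p near one, giving F ≈ F_off. Heat also produces an off state, so use the 41 °C reading as your estimate.

The threshold is unknown, and Bacillus is an extrapolation. Check by measuring F_dark/F_light at a verified 37 °C. The hybrid should approach a factor-free strain, while an insert-free factor should remain active.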